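When does finding something in a sample show that it got inside? Colonies from a homogenised lymph node do not prove entry into its immune tissue, because bacteria caught in the outer covering and adjoining vessels grow equally well. Entry is overstated unless sections establish their position.

Nor does a glowing cell prove delivery to an epithelial sheet. It may be a straggler sitting on the surface, indistinguishable from above but obvious in cross-section. These methods both merge an interior with its surroundings, and repetition only reproduces the merger.

**Worked case**

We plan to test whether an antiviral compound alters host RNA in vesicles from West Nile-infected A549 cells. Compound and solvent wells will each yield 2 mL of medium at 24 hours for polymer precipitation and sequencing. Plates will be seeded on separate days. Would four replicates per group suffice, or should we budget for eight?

The replicates would measure a pooled fraction while the claim concerns one component, so adjacent material enters as bias. Vesicles are the interior here, and virions the surroundings. An effective antiviral reduces virions, and any host RNA associated with them would seem to leave the vesicles. Eight replicates would only make that mistake more convincing.

Sequencing offers no cross-section, so fix the preparation first, using the greater heat sensitivity of flavivirus particles. Supplement clarified medium from every group with 1 U/mL RNase A before an hour at 56°C. Heating alone leaves viral RNA traces despite eliminating detectable infectivity. Centrifuge at 3,000 × g for 15 minutes and precipitate the supernatant. Verify viral RNA clearance and vesicle survival in the highest-titre group, then choose replicate numbers from the variance of preparations made this way.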